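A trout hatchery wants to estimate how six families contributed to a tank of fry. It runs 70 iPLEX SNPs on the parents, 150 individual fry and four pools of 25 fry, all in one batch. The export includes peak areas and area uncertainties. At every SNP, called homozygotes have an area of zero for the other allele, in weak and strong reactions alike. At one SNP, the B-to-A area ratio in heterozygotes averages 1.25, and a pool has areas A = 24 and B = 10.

**1. When do raw area ratios mislead, and does that apply here?**

They mislead when absent alleles receive small areas, probably from baseline noise, scattering homozygotes toward heterozygotes. Subtracting each peak's uncertainty can then tighten clusters, and calibrating against all three genotype means handles displaced homozygotes. Here absent alleles read zero, so homozygotes already lie exactly at 0 and 1. Raw areas are suitable, and the uncertainties can serve for ordinary quality control.

**2. What is the pool's B-allele frequency at this SNP?**

Apply the standard correction for heterozygote imbalance. With k as the heterozygotes' B-to-A ratio, the frequency is B/(B + kA) = 10/(10 + 1.25 × 24) = 0.25. Repeat this at the other SNPs, each with its own k.

**3. How should the hatchery obtain family shares?**

Calculate each family's expected frequencies by averaging its two parents. Fit the pool frequencies to these by nonnegative least squares, and rescale the coefficients to sum to one. Treat the shares as approximate, and compare them with the family proportions among the individually typed fry.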